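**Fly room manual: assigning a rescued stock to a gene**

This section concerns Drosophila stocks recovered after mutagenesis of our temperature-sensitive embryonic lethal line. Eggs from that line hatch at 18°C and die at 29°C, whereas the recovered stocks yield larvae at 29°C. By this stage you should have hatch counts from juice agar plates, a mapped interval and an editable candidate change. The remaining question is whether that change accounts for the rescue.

Test the recreated change both at 29°C and at slightly cooler temperatures, in half-degree steps. A recovered stock may survive through the candidate plus helper variants, which can persist after outcrossing. Without them, a true suppressor can give almost no larvae at 29°C.

1. **Make three edits.** Put the candidate into the unmutagenized line to test its effect alone, revert it in the recovered stock to test whether it is needed, and put it into wild type to detect any harm it causes.
2. **Find where the unmutagenized line begins to hatch.** Try 29, 28.5 and 28°C, and continue if necessary. Near this threshold, a little extra function should turn dead embryos into larvae. There is no established offset, so measure it.
3. **Assay all genotypes at every step from that threshold to 29°C.** This step matters most, because half a degree can separate apparent failure from clear rescue. Choose the conditions before scoring edited flies and report them all, to avoid selecting a chance result.
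4. **Keep the comparison fair.** Include the unmutagenized line and recovered stock at each temperature. Place a probe beside the agar, and shift embryos at the same age for the same duration, since small differences can obscure the effect.
5. **Score each female separately.** Divide eggs hatched by eggs laid and compare genotypes within a temperature, because baseline survival changes between steps.
6. **Allow for the candidate's cost.** Multiply the single-mutant viabilities to predict survival without interaction. For example, 0.20 and 0.80 predict 0.16.
7. **Interpret both edits together.** Lost rescue after reversion shows necessity. Rescue only under cooler conditions shows partial suppression, and better hatching in the recovered stock suggests helpers. Reject the candidate only when reversion does nothing and recreation fails even near the threshold.
8. **Confirm with independent lines.** This guards against editing accidents. Examine the embryonic defect directly where possible.

If the recreated line already matches the recovered stock at 29°C, you do not need the series to establish causality.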